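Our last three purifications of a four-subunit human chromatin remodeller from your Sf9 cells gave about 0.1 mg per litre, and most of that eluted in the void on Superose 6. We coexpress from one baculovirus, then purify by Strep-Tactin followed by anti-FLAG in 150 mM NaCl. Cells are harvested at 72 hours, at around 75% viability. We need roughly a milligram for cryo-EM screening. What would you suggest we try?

My best bet is that the complex is aggregating, either on co-purifying chromatin or because one subunit is limiting. Run the void fraction on a gel and check its A260/A280. A ratio well above 0.7 suggests nucleic acid, while uneven bands suggest incomplete assembly.

- To remove chromatin, lyse in HEPES pH 7.5 with 300 mM NaCl, 10% glycerol, 2 mM MgCl2, 0.5 mM TCEP, protease inhibitors and a salt-tolerant nuclease. Keep that salt through gel filtration, and add a heparin step if DNA persists. Blot the lysis pellet too, since 150 mM may leave much of your complex there.
- If a subunit is low, remake the virus from a verified bacmid, because passaging can lose inserts. Supplement with a separate virus for that subunit, ideally carrying the FLAG tag.
- Harvest earlier, as 75% viability invites degradation. Compare 48, 60 and 72 hours in 50 mL cultures, aiming for 85 to 90% viability.

Judge each change by the included Superose 6 peak before scaling up. If it stays small, try High Five cells or Expi293F expression.

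You may also need much less than a milligram. At 3 µL and 1 mg/mL per grid, 100 µg of good complex covers a first screen.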